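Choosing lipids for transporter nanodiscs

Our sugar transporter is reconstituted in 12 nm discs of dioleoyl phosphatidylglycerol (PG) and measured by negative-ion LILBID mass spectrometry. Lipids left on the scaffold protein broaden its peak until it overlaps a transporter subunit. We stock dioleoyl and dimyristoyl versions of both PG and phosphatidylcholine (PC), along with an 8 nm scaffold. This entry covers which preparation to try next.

1. Try dimyristoyl PG first, because it leaves roughly half as many lipids on the scaffold as dioleoyl PG. Switching to PC to remove salt bridges is unlikely to help. Anionic or hydrogen-bonding headgroups add no retention, and PC stays near twenty lipids with either chain.
2. Use the smaller scaffold if the transporter fits, since it carries several fewer dimyristoyl lipids.
3. Check homogeneity by size exclusion, because poor assembly can also give low counts.
4. Measure empty discs in 50 mM ammonium acetate near pH 7. Raise the laser energy until scaffold monomers show resolved adducts, then fix it so that samples are comparable.
5. Calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass, using full widths at half maximum on a mass scale. This measures the spread that crowds the spectrum.
6. Check N against resolved adducts and run replicates, since these expectations rest on one instrument. Differences of one or two lipids are ties unless replicates separate them.
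7. Confirm transport activity, because changing lipids can alter function.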